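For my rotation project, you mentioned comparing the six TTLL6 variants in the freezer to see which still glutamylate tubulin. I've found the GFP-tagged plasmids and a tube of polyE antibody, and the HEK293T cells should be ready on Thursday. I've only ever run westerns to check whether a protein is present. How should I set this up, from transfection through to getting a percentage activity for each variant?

Compare each variant's polyE signal with wild type on the same blot. You will also need wild-type TTLL6, GFP alone and ideally a catalytically dead mutant, plus GFP and mouse α-tubulin antibodies.

Seed six-well plates on Wednesday at about 500,000 cells per well. On Thursday, at roughly 70% confluence, transfect 1 µg plasmid with 3 µg PEI per well. After 24 hours, check GFP, rinse gently with PBS, lyse in 200 µL Laemmli buffer, heat at 95 °C for five minutes and sonicate if viscous.

First run twofold dilutions of wild-type lysate to find a load where halving the sample halves the signal. Then run everything on a 10% gel and probe for polyE and tubulin, ideally by two-colour fluorescence because they overlap near 50 kDa. With ECL, use duplicate gels. Probe for GFP too, since poor expression can mimic inactivity.

Measure background-subtracted bands in Fiji and divide polyE by tubulin. Subtract the GFP-only ratio from every value, divide by the corrected wild-type value and multiply by 100. Do three independent transfections, showing expression alongside.

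Call the result relative glutamylation, because overexpression lets weak enzymes catch up. Retest anything resembling wild type with less plasmid or a 12-hour harvest.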